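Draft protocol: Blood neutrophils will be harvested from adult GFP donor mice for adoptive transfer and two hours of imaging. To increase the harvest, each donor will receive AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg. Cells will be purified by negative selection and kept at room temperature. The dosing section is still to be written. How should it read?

Comments: An adaptive response against GFP won't develop within two hours, so rejection on that account can be ignored. The open section, though, puts two drugs into one animal. Safety established one drug at a time needn't survive their overlap, which makes scheduling more than a matter of convenience.

Here the convenient choice, injecting both at once, could cost you the donors and their cells. These doses given simultaneously can be rapidly fatal even in normal mice. The cause is unknown and findings differ among labs, so include a trial run:

1. Inject AMD3100, wait 20 minutes, and then inject CXCL1. This spacing has been tolerated. Never premix them or give them back to back.
2. Start with a few donors under continuous observation, with agreed humane endpoints, and stop at any distress.
3. Count neutrophils before dosing and hourly for three hours to choose the harvest time.
4. Budget donors on a roughly additive rise of 10- to 14-fold, and correct that from your own counts.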